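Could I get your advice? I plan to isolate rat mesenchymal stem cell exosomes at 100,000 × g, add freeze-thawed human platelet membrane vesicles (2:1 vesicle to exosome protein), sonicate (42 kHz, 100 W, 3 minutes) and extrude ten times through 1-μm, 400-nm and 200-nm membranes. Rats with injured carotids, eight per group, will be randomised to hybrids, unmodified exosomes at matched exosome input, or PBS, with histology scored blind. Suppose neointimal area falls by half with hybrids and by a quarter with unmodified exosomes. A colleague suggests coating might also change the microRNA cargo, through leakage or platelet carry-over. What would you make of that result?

Could the cargo change? Sonication and extrusion briefly open membranes, so some microRNA may escape. But you matched exosome input, so losing active cargo should weaken the hybrids, and they did better. Carry-over could push the other way, although freeze-thawing releases much of a platelet's soluble contents, and a membrane preparation should retain only a fraction of its RNA.

More to the point, any cargo change is part of making the hybrid, and you are comparing the finished preparations. It would matter if you claimed that identical cargo was delivered more efficiently, or that targeting alone explained the benefit. Finding out which preparation limits neointima more requires neither claim.

Randomisation and blind scoring make that a fair comparison. Relative to PBS, the areas are 0.50 and 0.75, so hybrids leave about a third less neointima than unmodified exosomes. Compare those two groups directly and report the confidence interval. Provided it excludes no difference, I would conclude that the hybrid preparation reduces neointimal growth more effectively for the same exosome input.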